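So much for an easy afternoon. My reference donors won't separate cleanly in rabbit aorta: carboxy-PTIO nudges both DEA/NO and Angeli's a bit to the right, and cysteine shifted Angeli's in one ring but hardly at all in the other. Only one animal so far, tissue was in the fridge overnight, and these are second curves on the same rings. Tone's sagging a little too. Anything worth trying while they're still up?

Yes, try one paired test with freshly made cysteine and EDTA in the Krebs. My best bet is that the cysteine oxidised in the stock or bath, while trace copper may be turning some of your HNO into NO, which could explain carboxy-PTIO shifting Angeli's.

1. Wash for 20 to 30 minutes in fresh Krebs, including about 25 µM EDTA if yours has none. Without a chelator, even newly added cysteine can fail to inhibit Angeli's in some arteries, and rabbit aorta may be among them. EDTA also slows oxidation of cysteine and your constrictor, if it's a catecholamine.
2. Meanwhile, remake both donors in ice-cold 10 mM NaOH. Make 300 mM cysteine last, neutralising it if it's the hydrochloride, and keep it capped.
3. Contract to about 60 to 70% of maximum and watch for ten minutes. If phenylephrine won't hold, try U46619, starting around 10 to 30 nM. Drop any ring that still sags, since fade will look like relaxation.
4. Give half the rings 3 mM cysteine and the others vehicle. Three minutes later, add one dose of Angeli's that previously gave roughly 50 to 70% relaxation. Single doses leave less time for cysteine and tone to fade.
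5. Wash, swap treatments and repeat, then do the same with DEA/NO. Cysteine should clearly reduce Angeli's while sparing or enhancing DEA/NO.
6. If they're still holding, test both donors after 15 minutes with 100 µM hydroxocobalamin, or fresh 200 µM carboxy-PTIO if that's all you have. DEA/NO should be inhibited more, though modest shifts are normal with carboxy-PTIO.

If the donors now separate, keep those conditions. If the same ring misbehaves under both treatments, blame the tissue, and if none holds tone, call it a day.

Overnight refrigeration is usually fine for rabbit aorta, but second curves on fading rings from one animal can't tell you much, so count today as a pilot. Next time, run one curve per ring with parallel controls and EDTA from the start, counting either a rightward shift or a lower maximum as inhibition. If Angeli's still resists cysteine, check the stock's absorbance near 250 nm in NaOH, because the solid deteriorates with moisture.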